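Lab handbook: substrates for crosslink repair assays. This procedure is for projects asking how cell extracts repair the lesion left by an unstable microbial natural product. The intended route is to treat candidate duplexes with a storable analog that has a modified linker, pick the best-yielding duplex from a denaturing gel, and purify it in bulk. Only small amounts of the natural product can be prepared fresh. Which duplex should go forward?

The best yield may mark a site the natural product avoids. At pH 5, a mostly cyclized colibactin analog robustly crosslinks GC-centered sites that bacterial colibactin rejects at pH 7.4. Check your compound before scaling up.

1. Prepare one duplex with a native site and one with a site the natural product rejects. The second exposes a changed preference.
2. Treat both with each agent at subsaturating doses, with vehicle controls. Saturation conceals rankings.
3. Run the analog in its own buffer and the natural product's medium, since conditions might alter its preference.
4. Calculate 100 × crosslinked / (crosslinked + uncrosslinked) and rank within each agent, because overall potency can differ.
5. Where rankings agree, test central, reacting and flanking substitutions and map the reacting bases. Similar bands can hide different attachment points.

If rankings and bases match in both buffers, make the substrate with the analog. If they match only in the natural product's medium, use the analog there. If they match in neither, select the duplex and make a smaller batch with fresh natural product.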